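**Handout: Choosing a baseline**

A hasty reader, seeing an "inactive" relative of the kinase inhibitor IPA-3 kill leukaemia cells, would dismiss the inhibitor's killing as a side effect. Yet in some lines that relative, for unknown reasons, kills more than IPA-3 does. Subtracting it as background would make the inhibitor appear protective.

Likewise, a saline injection seems a blank against which to count pain-activated neurons in mice. But handling and the needle excite the same brain region, so tagging active cells too soon inflates the control count. In each case, the supposed blank produces the very outcome under study.

**Exercise**

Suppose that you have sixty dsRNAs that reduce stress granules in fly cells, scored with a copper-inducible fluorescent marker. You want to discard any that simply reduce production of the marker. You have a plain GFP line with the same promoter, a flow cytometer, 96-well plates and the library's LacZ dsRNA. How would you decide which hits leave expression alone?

**Solution**

The decision needs a reference, and a reference with effects of its own conceals similar effects in the samples. LacZ is the tempting choice. It corresponds to the inactive relative or the saline, while dimming corresponds to cell death or neuron tagging. If it dims GFP, equally dim hits will be mistaken for granule regulators. The needle's effect can be waited out, but control and test dsRNAs act over the same days.

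A non-targeting dsRNA can indeed reduce reporter expression, possibly through one off-target match. The evidence is sparse, so measure your own. On each plate, include untreated cells, LacZ and an unrelated control dsRNA, identically induced. Record per-cell intensity as well as percent positive, across independent experiments. If all three agree well within your tolerance, use LacZ. If it alone is low, replace it. If both dsRNAs are equally low, suspect a general dsRNA effect and judge hits against dose-matched controls.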